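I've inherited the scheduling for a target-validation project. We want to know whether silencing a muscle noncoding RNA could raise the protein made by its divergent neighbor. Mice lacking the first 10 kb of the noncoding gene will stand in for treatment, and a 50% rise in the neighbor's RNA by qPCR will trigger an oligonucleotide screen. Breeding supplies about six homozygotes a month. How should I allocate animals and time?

Before calculating power, I notice that our stand-in removes far more than the treatment would. A broad removal can disable a second function and make the intended one seem decisive. It's like using a chelator to deny spores their calcium germination signal: they stay dormant, but probably because the trace calcium needed for another task has gone as well.

Our deletion may also take termination signals off both strands. If an unannotated antisense RNA starts beyond it and normally stops inside, that RNA could now run on into the divergent neighbor. Our qPCR would score it as induction, though it might yield no protein. More mice would only make the wrong answer more precise, and we'd waste a screen.

The first month's animals and their wild-type littermates therefore go to strand-specific muscle RNA-seq. I'll reserve time to inspect weak coverage through both flanking genes in each genotype, and to test any transcript linking the junction to the neighbor by strand-specific RT-PCR. If good coverage shows no extension, I'll book the larger cohort, remembering that RNA and DNA effects still need separating. If there is readthrough, a rise in this line cannot trigger the screen, and I'll schedule a terminator-restored allele first.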